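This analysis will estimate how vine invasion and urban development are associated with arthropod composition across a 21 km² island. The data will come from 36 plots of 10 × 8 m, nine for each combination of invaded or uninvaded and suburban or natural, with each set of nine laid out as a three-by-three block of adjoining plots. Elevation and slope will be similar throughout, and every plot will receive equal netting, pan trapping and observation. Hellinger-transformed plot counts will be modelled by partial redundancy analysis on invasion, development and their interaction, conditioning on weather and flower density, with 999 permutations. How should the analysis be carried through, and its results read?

Freely permuting 36 plots assumes that they are independent replicates. Could proximity undermine that? It would matter little if the categories were interspersed across the island, but each occupies a single patch of about 30 × 24 m. Many arthropods cross that distance easily, and all nine plots share local soil, vegetation and history. We effectively have four sites, each subsampled nine times.

Any peculiarity of a site is therefore inseparable from its invasion and development status. Free permutation will probably return small P values even if neither factor matters. Similar terrain and the covariates cannot remove this confounding, and permuting whole blocks cannot rescue it, because the two effects and their interaction use all three degrees of freedom among sites.

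Testing these associations requires redistributing the plots among separate locations, ideally as invaded–uninvaded pairs replicated in both habitats. With the present layout, we will report the ordination descriptively, without habitat significance tests, as differences among four sites that cannot be attributed to invasion or development.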